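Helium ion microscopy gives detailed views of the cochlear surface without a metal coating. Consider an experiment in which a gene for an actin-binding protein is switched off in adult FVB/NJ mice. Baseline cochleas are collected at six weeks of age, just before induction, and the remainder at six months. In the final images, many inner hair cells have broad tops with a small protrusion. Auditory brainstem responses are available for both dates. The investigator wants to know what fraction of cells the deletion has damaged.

A before-and-after comparison cannot supply that fraction, because the surface can change with the gene intact. In wild-type FVB/NJ mice, the cuticular plate, which anchors the hair bundle, can enlarge and acquire a small knob by about four months. By six months it may overlap supporting cells, even in animals that hear well. Helium ions, like scanning electrons, show the outside of the cell, where this change resembles pathological swelling.

The essential repair is to add six-month-old wild-type FVB/NJ mice, given the same induction treatment. Then proceed as follows.

1. Image controls and mutants at the same cochlear positions and viewing angle. Record apical area and knob presence separately.

2. Define abnormality from the six-month controls. A rule that flags many of them is probably measuring age.

3. Examine doubtful bulges in radial sections by transmission electron microscopy. A normal older plate is uniformly dense, including any overhang. A diseased plate may be interrupted or pushed to the cell border, with the apex protruding into the scala media.

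4. Label additional tissue for confocal imaging. Actin and spectrin normally fill the plate except at the former kinocilium site, and microtubules surround it. Central gaps containing microtubules indicate remodeling. This distinction is established only up to two months, so check it in the older controls.

5. Divide affected cells by cells examined, once for plates and once for bundles. Plot each fraction against the loss of brainstem response amplitude at the corresponding frequency. Bundle damage may follow hearing loss when plate shape does not.

Only abnormalities beyond those of the older controls should be attributed to the deletion. The normal change is known from a single colony, and its size, cause and exact onset are unsettled. Confirm it locally, and do not presume it in outer hair cells or other strains.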